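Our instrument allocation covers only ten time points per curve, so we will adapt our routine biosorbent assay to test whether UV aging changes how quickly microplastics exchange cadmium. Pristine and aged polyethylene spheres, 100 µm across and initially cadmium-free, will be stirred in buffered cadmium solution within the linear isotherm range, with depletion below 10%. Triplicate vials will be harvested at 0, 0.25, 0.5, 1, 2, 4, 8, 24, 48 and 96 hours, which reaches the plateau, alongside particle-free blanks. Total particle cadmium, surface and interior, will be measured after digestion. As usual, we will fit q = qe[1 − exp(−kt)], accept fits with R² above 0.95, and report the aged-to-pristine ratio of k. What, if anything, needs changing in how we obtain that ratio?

Depletion below 10% keeps the driving concentration nearly constant, the linear isotherm excludes site saturation, and the blanks reveal vessel losses. The schedule reaches the plateau, so qe is constrained.

The remaining assumption is the single exponential. It suits a sorbent whose sites are readily accessible and fill through one rate-limiting step. Polyethylene spheres are dense, and digestion counts both cadmium bound at the surface and any that has diffused along the 50 µm radius. Diffusion into a sphere gives a sum of exponentials, rising initially with the square root of time. It takes about six times as long to reach 90% as 50% of equilibrium, compared with 3.3 times for one exponential. An R² above 0.95 would not reliably expose this mismatch, because any curve that rises and levels off captures most of the variance.

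The error might still cancel in a ratio. If both curves had the same shape and differed only in timescale, it largely would, given the roughly logarithmic sampling. However, UV oxidizes polyethylene from the outside and is expected to add accessible binding sites, changing the balance between fast surface uptake and slow interior uptake. The fitted k blends the two, so it could rise severalfold with no change in either underlying rate. Cancellation therefore cannot be assumed.

The sampling can stay, but the fit should change. Each material should be fitted with q = qe[f + (1 − f)F(Dt/r²)] for t > 0, where f is the rapidly filled surface fraction and F is the standard fractional uptake for diffusion into a sphere. Nine nonzero times in triplicate can reasonably support these three parameters. The result to report is the aged-to-pristine ratio of apparent D, with its confidence interval and each material's f, provided the residuals show no systematic trend against replicate scatter.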